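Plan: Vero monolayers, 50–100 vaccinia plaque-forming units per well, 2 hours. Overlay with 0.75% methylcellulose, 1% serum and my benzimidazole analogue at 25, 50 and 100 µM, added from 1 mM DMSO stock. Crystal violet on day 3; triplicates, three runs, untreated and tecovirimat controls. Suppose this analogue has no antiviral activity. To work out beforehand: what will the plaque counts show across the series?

My first expectation for an inactive compound is 50 to 100 plaques in every well, but that requires the treated and untreated wells to be otherwise alike. So I need to work out what goes in with the analogue. From a 1 mM stock, 25, 50 and 100 µM are dilutions of 1 in 40, 1 in 20 and 1 in 10. That puts 2.5%, 5% and 10% DMSO in the overlay. The untreated wells have none, and tecovirimat, being potent, would normally bring very little, so neither control cancels the solvent.

Is that enough to matter? Vero cells generally tolerate about 0.5%, and often 1%, for several days. These wells get well beyond that for three days in only 1% serum. I would expect stress at 2.5%, substantial injury at 5%, and widespread death and detachment at 10%. Adding the overlay after adsorption spares entry, but visible plaques still need repeated replication in a healthy monolayer.

I also wonder whether the analogue itself could harm the cells. Some benzimidazoles disrupt microtubules, so that is possible at these concentrations, but nothing here establishes it. The solvent is sufficient to spoil the series even if the analogue is harmless.

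I therefore expect countable plaques to fall with dose, mimicking antiviral activity. At 25 µM they will probably be smaller and perhaps fewer, at 50 µM markedly fewer on a thin or patchy monolayer, and at 100 µM absent or unscorable because little remains to stain. I would make a roughly 50 mM stock, solubility permitting, and bring every well, including both controls, to 0.2% DMSO. I would also measure viability in uninfected wells given the same overlays for three days. With those changes, an inactive, nontoxic analogue should give flat counts matching the vehicle control, while tecovirimat suppresses plaques.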